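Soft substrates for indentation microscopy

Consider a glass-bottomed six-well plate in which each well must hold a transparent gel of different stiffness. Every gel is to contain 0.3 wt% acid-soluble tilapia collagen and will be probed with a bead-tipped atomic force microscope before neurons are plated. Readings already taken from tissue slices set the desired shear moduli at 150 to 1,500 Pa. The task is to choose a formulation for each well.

Crosslink the acidic collagen directly, grading EDC from 22 to 100 mM across the wells and supplying one mole of NHS per ten of EDC. Omit neutralization, which promotes turbid fibrils. At this proportion, stiffness climbs steadily through the desired range before reaching a plateau, whereas the customary proportions of 0.5–1 give uneven steps. Avoid doses near 10 mM, which leave an unstable layer. Because the calibration derives from rheometry on a single collagen source, verify every well, dividing the indentation Young's modulus by about three to estimate shear modulus.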